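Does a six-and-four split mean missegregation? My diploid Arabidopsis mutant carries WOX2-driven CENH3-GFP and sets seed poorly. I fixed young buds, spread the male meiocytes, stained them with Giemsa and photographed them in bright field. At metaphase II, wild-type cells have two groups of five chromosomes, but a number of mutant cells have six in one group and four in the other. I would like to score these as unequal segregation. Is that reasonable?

**Best answer:** It is, and you can score the slides you already have. An apparent extra chromosome in such young material would be suspect if you were counting green fluorescent dots in live cells. Meiocytes, tetrads and early microspores contain an autofluorescent body that resembles a labeled centromere, and WOX2-driven signal has yet to appear. Live GFP counts therefore belong in late uninucleate microspores.

Your images show Giemsa-stained chromosomes in transmitted light. Fluorescence contributes nothing to them, and the reporter's timing is irrelevant.

Carry on with ordinary spread analysis. Choose intact, well-separated metaphase II cells, count both groups, and make sure they total ten. A six-and-four split then supports unequal segregation in the first division. Record cells with separated chromatids or ambiguous overlaps separately. Report the proportion of unbalanced cells for each plant alongside wild type prepared the same way.

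Should you later switch to live counts, be aware that reports on that technique are mixed, and test its timing against nontransgenic buds first. Your present analysis needs no such step.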